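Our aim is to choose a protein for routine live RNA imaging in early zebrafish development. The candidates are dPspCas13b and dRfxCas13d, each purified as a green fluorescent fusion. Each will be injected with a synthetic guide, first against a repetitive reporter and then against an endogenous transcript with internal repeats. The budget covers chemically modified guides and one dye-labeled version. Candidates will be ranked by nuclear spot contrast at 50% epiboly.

Each candidate will be evaluated with a guide modified only at its exposed spacer end, keeping the direct repeat as natural RNA. For dRfxCas13d, the three 3′-terminal nucleotides will be 2′-O-methyl phosphorothioate. For dPspCas13b, the three 5′-terminal nucleotides will receive that chemistry, and a second version will have 5′ Cy3 alone. Either is expected to beat an unmodified guide.

A single shared design would distort the ranking, since the two guides run in opposite orders. A uniform 3′ dye would land on the repeat that dPspCas13b has to recognize and could extinguish its signal. Using only plain guides would also mislead, because dRfxCas13d may show nothing without spacer protection.

Protein dose will be optimized separately, as more tends to help dRfxCas13d but increases dPspCas13b background. We will calculate signal-to-noise per embryo from nuclear foci in the protein channel, excluding nucleolar aggregates. Unmodified guides, non-targeting guides and single-molecule FISH will verify each design, since the placement rule has a small evidence base. Success on the reporter will not substitute for success on the endogenous transcript.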